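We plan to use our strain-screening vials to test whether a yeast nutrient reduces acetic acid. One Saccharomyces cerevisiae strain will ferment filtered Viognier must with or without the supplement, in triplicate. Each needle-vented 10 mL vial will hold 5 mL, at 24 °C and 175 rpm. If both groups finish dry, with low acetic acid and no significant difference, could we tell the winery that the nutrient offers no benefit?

Both of your groups share a condition that the winery's tanks lack, which is a tiny volume kept moving beneath a vent. Agitation at that scale can act as a treatment in itself by increasing gas transfer. If it moves the outcome in the direction you hope for and also adds noise, a real benefit becomes hard to see.

As it happens, shaking 5 mL of must tends both to lower acetic acid and to spread replicates apart, probably through oxygen uptake. Your controls might have little acid left to lose, and triplicates could miss the remaining difference. A null result could therefore make you dismiss a useful product.

Run the comparison in 5 mL left static, the most repeatable arrangement tested. Don't try raising the baseline by shaking 3 mL, which can produce acetic acid and acetaldehyde levels quite unlike wine. Because these effects aren't consistent between labs, first ferment six unsupplemented vials still and six shaken, ideally with three other strains too. Compare their means and coefficients of variation. If the still vials agree better and fall near 0.2–0.6 g/L acetic acid, test the nutrient that way before advising the winery.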